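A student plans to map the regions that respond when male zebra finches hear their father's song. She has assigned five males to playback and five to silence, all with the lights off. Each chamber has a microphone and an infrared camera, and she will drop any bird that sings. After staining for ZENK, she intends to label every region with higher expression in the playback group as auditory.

**Why might her map be too large?**

Song can provoke hopping even in darkness, and hopping itself induces ZENK around the song nuclei.

**Which birds should she compare?**

She should compare only awake, silent, still birds. Before viewing sections, she should count movements blind during the session and preceding hour, then apply one cutoff, derived from resting controls, to both groups.

**How many listeners should she test to keep five?**

She needs about 5/p, where p is the fraction qualifying, so perhaps ten or more. Losing half is a thinly supported estimate that she should check with a filmed pilot.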